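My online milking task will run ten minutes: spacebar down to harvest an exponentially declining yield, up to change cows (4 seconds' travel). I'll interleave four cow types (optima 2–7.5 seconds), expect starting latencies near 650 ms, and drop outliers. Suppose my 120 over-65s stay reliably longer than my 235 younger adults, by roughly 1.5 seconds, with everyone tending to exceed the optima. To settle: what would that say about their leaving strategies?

It would mean that both groups overharvest, and that older adults do so more, letting the yield fall further before they move on. With exponential depletion, staying longer on the same cow type corresponds to accepting a lower yield at departure.

Since a stay ends with a key release, could the older group simply be slower to act on the same decision? For that to explain the result, they would need about 1.5 seconds of extra response delay. Age differences in simple key responses are roughly tens of milliseconds to a couple of hundred, and the entire expected starting latency is only about 650 ms. The decline is also predictable, so people can prepare their release. Motor slowing could supply a small fraction of the gap, leaving the interpretation intact.

The size of the difference is substantial, at 20% of the longest optimal stay and 75% of the shortest. The reward-maximising rule is to leave when the current yield drops to the average rate for the whole task, including the 4 seconds of travel. Older participants would be behaving as though that alternative were worth less, or moving were more costly, although stay times alone would not tell us which.

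I will report overstay for each cow type and convert it to yield at departure. The conclusion would be a shared bias towards staying that is stronger in the over-65s.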